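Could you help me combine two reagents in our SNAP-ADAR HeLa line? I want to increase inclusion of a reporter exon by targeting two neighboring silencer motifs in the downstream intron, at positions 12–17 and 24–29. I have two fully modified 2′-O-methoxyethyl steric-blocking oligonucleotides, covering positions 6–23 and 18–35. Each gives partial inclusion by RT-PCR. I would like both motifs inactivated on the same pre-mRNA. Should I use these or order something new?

Order a new design. Redesigning because of overlap can be wasted effort with short SNAP-ADAR editing guides, which appear to bind briefly and leave a permanent change in the transcript. Your reagents are steric blockers, however. They mask a motif only while bound, and the editor in your cells plays no part. Both need positions 18–23, so they cannot pair fully with one molecule at once. The ordinary rule of avoiding overlap applies.

1. Design one oligonucleotide spanning both motifs, such as positions 11–30. Alternatively, shift the pair until their footprints are separate, keeping clear of the splice site.
2. Check the candidates for self-pairing and unintended targets.
3. Transfect a dose series alongside each original blocker. Equalize total dose with a non-targeting oligonucleotide of the same chemistry.
4. Run RT-PCR across the exon and calculate inclusion as included/(included + skipped), using molar amounts.
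5. Choose the lowest dose that gives adequate inclusion without harming the cells.

I would try the single spanning blocker first, because one binding event then covers both motifs.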